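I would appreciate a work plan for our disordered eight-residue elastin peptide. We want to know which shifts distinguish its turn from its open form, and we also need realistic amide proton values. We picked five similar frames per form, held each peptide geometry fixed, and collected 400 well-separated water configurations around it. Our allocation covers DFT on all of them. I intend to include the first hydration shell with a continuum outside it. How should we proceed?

Go ahead with the hydration shell. It causes trouble when a state is represented by a handful of snapshots, each with a single water arrangement. Random solvent effects then overwhelm the conformational differences, and it is better to delete the waters. You have 400 arrangements for every geometry, which should reduce that noise about twentyfold. You also need the hydrogen bonds to water, since a continuum alone underpredicts amide proton shifts.

1. Confirm that each form's frames lie within about 2 Å RMSD of its representative, and prepare all geometries consistently.
2. Run UCBShift-X, SPARTA+ and PPM on the ten peptide structures. They provide an inexpensive second opinion for the nuclei they cover.
3. Compute GIAO shieldings for every configuration, keeping waters within 4 Å inside COSMO (ε = 78.4). The ωB97X-D3/cc-pVDZ level is a reasonable choice.
4. Obtain shifts from δ = σ(reference) − σ + δ(reference), calculating the reference at the same level.
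5. Average the 400 results for each geometry before doing any other statistics. This is the essential step, and it leaves five solvent-averaged values per nucleus for each form.
6. From those five values, take the mean and standard deviation s, and evaluate S = |mean_turn − mean_open| / √[(s_turn² + s_open²)/2]. Treat S above 3.29 as sensitive.
7. Apply this to all nuclei, whatever their type, and expect only a minority to pass. Examine the gap and the spread separately, and give priority to nuclei that the predictors also select.
8. Use measured shifts only to look for systematic offsets, because the real sample contains many more conformations than these two.

Reports on solvent treatment do not all agree, so test convergence on your own system. Recalculate S from the first and last 200 configurations separately. If both give much the same shortlist, your water sampling is adequate.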